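Three sugar isomers disappear, so a hasty reader credits the test enzyme with three substrates. It may have only one. The interconverting enzyme used to prepare the mixture was filtered out, but traces probably pass through and keep turning the other isomers into the accepted one.

Similarly, fibroblasts immortalised with large T protein supposedly lack the damage regulator p53. Severe, sustained DNA damage still induces its targets, probably because p53 is merely restrained. Both cases mistake a reduction for an absence.

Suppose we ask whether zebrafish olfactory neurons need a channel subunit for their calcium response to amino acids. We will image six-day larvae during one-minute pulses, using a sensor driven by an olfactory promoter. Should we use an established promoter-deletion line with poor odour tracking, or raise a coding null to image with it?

The promoter deletion, like the filter and large T, is an unmeasured zero, and surviving function could pass for independence. Odour pulses might expose it as damage exposes p53, making a necessary subunit seem optional.

Raise the null, which should settle that suspicion. In the worm neuron AFD, the late CO2 rise is enhanced by the promoter allele tax-2(p694) but lost in the null ot25, a disagreement still unexplained. Neither removes the entire response, so measure each larval phase separately. The worm null also dims gcy-8-driven sensors. Therefore genotype faint larvae instead of discarding them, lengthen exposures if necessary, and image wild types identically.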